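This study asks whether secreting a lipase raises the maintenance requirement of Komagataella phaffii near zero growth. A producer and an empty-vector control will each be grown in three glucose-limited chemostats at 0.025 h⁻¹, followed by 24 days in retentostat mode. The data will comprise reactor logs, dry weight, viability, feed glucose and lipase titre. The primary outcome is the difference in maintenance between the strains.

Every run will switch on chemostat day 12, at about seven volume changes, with steady state confirmed. Equipment delays will postpone inoculation. Steady state alone does not ensure equal adaptation: six more days add few generations, yet may nearly double maintenance and depress viability and biomass yield, mimicking a lipase burden.

We will fit maintenance per run, accounting for death and production, and compare strains only at matched durations. Late switches will be analyzed separately. Because evidence is limited and no threshold is known, widening our window will require replicated runs at several durations.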